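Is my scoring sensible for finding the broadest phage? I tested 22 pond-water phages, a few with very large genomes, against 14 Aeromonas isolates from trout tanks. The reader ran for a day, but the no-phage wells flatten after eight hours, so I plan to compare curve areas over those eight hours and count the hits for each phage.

Use the whole 0–24 hours for every pair. Some phages lyse cultures only after the control flattens, so stopping at eight hours could make a broad candidate look inactive. Divide each infected curve's area by that of its own isolate's control, and count ratios below 0.8 as hits, provided that lies outside control variation. Report speed separately, as the first time the cumulative ratio falls below 0.8. Evidence for late lysis covers very few jumbo phages, so check yours by scoring both ways and viewing the curves whose calls change.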